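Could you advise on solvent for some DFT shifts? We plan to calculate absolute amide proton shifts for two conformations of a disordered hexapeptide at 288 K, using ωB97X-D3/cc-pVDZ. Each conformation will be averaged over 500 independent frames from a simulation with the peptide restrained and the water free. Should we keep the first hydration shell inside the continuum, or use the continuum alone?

Each of your frames freezes surroundings that a spectrometer sees only as an average. When such frames are few, their accidents carry through to the result. With about five per conformation, explicit waters can scatter shifts enough to hide most differences between states, and continuum alone is then the better starting point. Labs report mixed results on this, so check both treatments if you ever attempt so sparse a comparison.

You, however, want averages, and have 500 independent water arrangements for each. The uncertainty of each mean will be about a twenty-second of the scatter between frames. Meanwhile, a continuum alone underpredicts amide proton shifts, and no amount of averaging repairs that.

Keep the first shell inside the continuum, calculate the shieldings, and average over all 500 frames as planned.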